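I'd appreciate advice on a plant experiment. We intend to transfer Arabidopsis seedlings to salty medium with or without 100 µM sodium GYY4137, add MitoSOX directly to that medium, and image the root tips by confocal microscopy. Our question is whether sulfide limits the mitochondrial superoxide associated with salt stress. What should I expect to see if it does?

You would expect dimmer roots, but a disabled dye would look the same. On nematode growth agar, this donor can quench MitoSOX for reasons that remain unknown. Whether it does so in your plant medium needs testing.

Before using seedlings, fill four sets of dishes with the salty medium. Add vehicle to one, donor to another, and each of those with MitoSOX to the remaining two. Follow your planned doses, addition sequence and incubation. Read fluorescence and subtract the corresponding dish without dye. If the dye control barely registers, give both dye sets the same oxidizing treatment.

If the corrected signals agree, use your design, and verify any almost black roots by a second method.

If the donor dishes read lower, try rinsing treated seedlings and staining in salty medium without donor. Include vehicle seedlings dipped in donor just before rinsing, which should match undipped ones. Success isn't assured, since absorbed donor could still interfere and protection could fade. In that case, base your conclusion only on a staining sequence or independent redox sensor validated with the donor.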